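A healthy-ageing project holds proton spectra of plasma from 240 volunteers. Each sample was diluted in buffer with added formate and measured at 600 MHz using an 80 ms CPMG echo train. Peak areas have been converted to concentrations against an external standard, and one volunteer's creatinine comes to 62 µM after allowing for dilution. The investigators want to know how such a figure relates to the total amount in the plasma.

Consider a molecule hopping rapidly on and off albumin, with bound fraction p. Its transverse relaxation rate is approximately the weighted average:

R₂ = (1 − p)R₂,free + pR₂,bound.

Bound molecules relax quickly, so binding raises R₂. More signal then decays during the echo train, and the area understates the total. But the natural linewidth is R₂/π, so the surviving peak also widens. Width therefore reveals the loss.

To isolate binding's contribution, B, take the line's full width at half maximum in Hz and subtract its width in a matched protein-free standard. Then remove shimming differences using formate, which does not bind:

B = (sample width − standard width) − (sample formate width − standard formate width).

The factor must start near one and rise with B. Its slope comes from calibration rather than this simplified model:

Total ≈ Visible × (1 + 0.567B).

If B is 0.60 Hz, 62 µM becomes 83 µM. Repeat for every metabolite and sample, adding no further T₂ correction.

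The argument requires fast exchange and a measurable peak. The slope rests on one instrument at 600 MHz and 80 ms, so verify it against certified reference plasma.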